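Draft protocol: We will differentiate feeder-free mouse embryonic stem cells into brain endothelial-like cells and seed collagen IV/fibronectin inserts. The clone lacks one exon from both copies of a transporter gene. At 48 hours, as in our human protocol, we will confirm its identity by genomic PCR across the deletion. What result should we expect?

Comments: Stray normal DNA from feeder cells is the usual concern, but you use none.

The timing comes from faster cells, which misleads whenever the measured property is still developing. Sluggish bacteria-bursting enzymes, for instance, look dead in a run timed for the normal enzyme. These mouse cells need about a week of daily feeding to seal, so a permeability assay at 48 hours would overstate passage, and belongs on the plateau within days 5–10.

Your layers will probably be leaky too, but you are reading their DNA, and the deletion is the same before and after they tighten. Go ahead.

1. Extract DNA at 48 hours.
2. Amplify it beside parental DNA and a water control.
3. Expect only the shorter, deleted product from the clone.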